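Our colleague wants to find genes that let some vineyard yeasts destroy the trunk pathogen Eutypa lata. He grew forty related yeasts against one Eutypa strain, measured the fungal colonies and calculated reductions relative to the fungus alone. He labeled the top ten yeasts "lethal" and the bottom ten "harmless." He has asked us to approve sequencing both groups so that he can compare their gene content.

Grouping antagonists by colony reduction is customary, but it does not establish which ones kill. A strongly restricted colony may be fully alive, and a broad one may have lysed after expanding. Both groups could therefore contain killers, and the genome comparison would be looking for differences between the wrong sets.

He should reassign the labels before sequencing. Run the pairings in triplicate with at least two Eutypa strains, adding a known non-antagonistic yeast to measure the reduction any neighbor causes. After recording diameters, lift same-sized plugs from a fixed position in every Eutypa colony onto new agar, staying clear of the yeast. When the fungus-only plugs have grown well, compute vitality as 100 × treated regrowth/control regrowth, leaving out the plug itself. Flag transfers that carry yeast, which could still be suppressing live mycelium.

He can then compare yeasts scoring near zero with those near 100, retaining inhibition as a separate trait. The groups should be defined for each Eutypa strain, since lethality toward one may not extend to another.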